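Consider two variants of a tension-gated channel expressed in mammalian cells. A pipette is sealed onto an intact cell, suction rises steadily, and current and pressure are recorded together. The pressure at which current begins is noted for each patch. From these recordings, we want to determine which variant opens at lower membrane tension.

Laplace's law with glass adhesion gives τ = γ + rP/2, for adhesion γ, radius r and suction P. Suppose, as a simple model, that the cytoskeleton leaves the bilayer only a fraction f of the applied load. A channel opening at tension τ₀ then requires

P = 2(τ₀ − γ)/(fr).

Pressure therefore ranks channels only when r and f are comparable. Matching pipettes controls r. In fresh patches, however, low f pushes openings toward the ramp's ceiling, where differences may be compressed and only small, partial bursts appear. If repeated suction weakens the support, f approaches one and the channel's own sensitivity emerges.

The procedure follows. With 6–10 MΩ pipettes, cycle to about 150 mmHg with fixed timing, initially allowing about ten cycles. Classify sweeps blind, requiring baseline recovery. Average onset pressures per cell for full responses, the large, quiet currents that close sharply, and compare those. Report partial responses and conversion rates separately.

The cytoskeletal explanation is inferred, so test whether excised thresholds match full ones. Channels that inactivate or gate through tethers may break the argument.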